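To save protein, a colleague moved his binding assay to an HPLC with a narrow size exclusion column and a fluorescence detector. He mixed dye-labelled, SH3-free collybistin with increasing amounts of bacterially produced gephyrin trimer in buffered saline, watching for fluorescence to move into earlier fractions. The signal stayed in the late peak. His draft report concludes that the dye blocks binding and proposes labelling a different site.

The dye cannot be blamed yet, because unlabelled SH3-free collybistin also separates from gephyrin trimers in lipid-free buffer. A more sensitive detector does not make a complex survive the column.

He should repeat the assay with gephyrin's roughly 1.2 MDa oligomer fraction beside the trimers, testing each with and without detergent-solubilized brain lipids. Either higher oligomers or lipids should allow assembly, and together they should send the most fluorescence into the void. Collybistin alone with lipids provides the background. Relabelling is warranted if unlabelled protein assembles under these conditions and labelled protein does not.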